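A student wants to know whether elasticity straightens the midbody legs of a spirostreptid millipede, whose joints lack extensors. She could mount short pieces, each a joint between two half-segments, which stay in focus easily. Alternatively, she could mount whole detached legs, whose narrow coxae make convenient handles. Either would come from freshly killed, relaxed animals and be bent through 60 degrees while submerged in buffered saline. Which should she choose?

Drying is the usual fear with small pieces of cuticle, but both preparations stay submerged.

The important difference is that one physically removes a competing influence, while the other only disconnects its main source. A process that needs very little can keep running on what stays behind, and so seem to need none. For example, depleting the protein SIRT1 across a cell can leave plenty at a DNA break, possibly because one site takes so few molecules. Normal repair then says little about whether it is required.

Here the trunk corresponds to the cell, and the leg to the break. The narrow coxa appears to retain hemolymph without any clamp or clot, so that flexing the leg generates the pressure that reopens it. Whole legs would straighten in about a fifth of a second, and the student would report strong elasticity where there is probably little.

She should choose the short pieces, cutting both segments at mid-length and keeping the ends clear of glue or wax. She should expect them to stay bent. To interpret that, she can film each leg as she trims it, first whole and then without its coxa, when extension should take several seconds. A stone centipede joint cut the same way is a useful comparison, because its membrane reopens it promptly. If the millipede follows the expected pattern, she should write that extension is probably driven mainly by pressure generated within the leg, noting that cutting also damages tissue and that pressure was not measured.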